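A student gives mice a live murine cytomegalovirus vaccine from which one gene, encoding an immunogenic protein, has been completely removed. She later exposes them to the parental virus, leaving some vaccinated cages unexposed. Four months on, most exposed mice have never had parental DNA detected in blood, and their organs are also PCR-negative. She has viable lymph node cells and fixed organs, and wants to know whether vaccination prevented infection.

**1. Why does PCR leave her question open?**

The parental virus could have infected cells and then been cleared or held below detection. Both histories can give the same PCR result as blocked infection.

**2. What should she measure next?**

She should use the deleted protein as a marker, since only the challenge virus makes it. She stimulates node cells with overlapping peptides unique to that protein, measures the percentage of cytokine-positive T cells and subtracts the medium-only value. She also stains tissue for the protein and scores it blind. Both assays are needed because memory can persist after antigen disappears. Their accuracy here is unestablished, so she must check background in her unexposed vaccinees and confirm detection in known infected mice.

**3. How should she report a PCR-negative mouse with a reproducible response?**

It has probable controlled or cleared infection and is counted apart from both overtly infected and wholly negative mice. The response does not show that virus is still replicating. Even a wholly negative mouse supports only "no evidence of infection".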